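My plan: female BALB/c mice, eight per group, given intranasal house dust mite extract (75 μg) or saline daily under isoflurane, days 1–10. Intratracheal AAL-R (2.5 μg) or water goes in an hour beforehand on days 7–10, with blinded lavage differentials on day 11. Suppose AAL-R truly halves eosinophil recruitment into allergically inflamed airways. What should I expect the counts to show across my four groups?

Expect almost no eosinophils in either saline group, marked eosinophilia with mite extract plus water, and roughly half that eosinophil count with mite extract plus AAL-R.

As a rough illustration, both saline groups should yield mostly macrophages, with eosinophils below 1–2%. If the mite plus water group averages 200,000 eosinophils per lavage, the mite plus AAL-R group should average around 100,000, or a little more because some cells arrived before dosing. Absolute numbers will depend on the extract lot and lavage recovery. Both mite groups should also have more lymphocytes and neutrophils than the saline controls.

Is day 7 so early that the drug would only be preventing sensitization? That would require six daily 75 μg doses to have left the mice essentially unprimed. Mite extract has its own adjuvant activity, and at this dose in BALB/c mice, Th2 priming and early eosinophil recruitment should be under way by then. The drug therefore meets a developing allergic response, and because much of the influx comes over days 7–11, halving recruitment should show clearly in the final lavage.

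Compare absolute eosinophil numbers, since percentages understate the effect. Halving eosinophils that make up 50% of cells, with other cells unchanged, only lowers their share to 33%. With a typical between-mouse variation of roughly 30–40%, eight per group should usually resolve the twofold difference, although individual mice may overlap.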